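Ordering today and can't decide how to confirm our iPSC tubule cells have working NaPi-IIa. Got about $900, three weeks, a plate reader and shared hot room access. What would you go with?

I'd go with phosphorus-32 uptake, with and without sodium and a selective NaPi-IIa inhibitor such as PF-06869206. The inhibitor matters because PiT-1 and PiT-2 also give sodium-dependent uptake.

Order 1 mCi of orthophosphate or less, the smallest inhibitor pack, and choline chloride. That may fit $900, but first confirm shipping, delivery date, isotope authorization and counter access.

- Grow confluent cells in 24-well plates, with four wells per condition and ideally three differentiations. Include undifferentiated cells for comparison.
- Compare 137 mM sodium with equimolar choline at pH 7.4, each with vehicle or 10 µM inhibitor, preincubated for 15 to 30 minutes.
- Add 0.1 mM phosphate at about 1 µCi/mL for 5 to 10 minutes, checking linearity in week one.
- Wash three times with ice-cold buffer, lyse in 0.1 M NaOH, count, and normalize to protein. Cerenkov counting saves buying scintillant.

Reproducible inhibition only in sodium, and absent from undifferentiated cells, is good evidence. Follow it with a dose response in week two, leaving week three for repeats.

If isotope can't arrive in time, malachite green measurement of phosphate depletion works on your plate reader, but can miss modest activity. Either way, add SLC34A1 qPCR primers to today's order, because expression is often low in iPSC tubule cells and would explain a negative result.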